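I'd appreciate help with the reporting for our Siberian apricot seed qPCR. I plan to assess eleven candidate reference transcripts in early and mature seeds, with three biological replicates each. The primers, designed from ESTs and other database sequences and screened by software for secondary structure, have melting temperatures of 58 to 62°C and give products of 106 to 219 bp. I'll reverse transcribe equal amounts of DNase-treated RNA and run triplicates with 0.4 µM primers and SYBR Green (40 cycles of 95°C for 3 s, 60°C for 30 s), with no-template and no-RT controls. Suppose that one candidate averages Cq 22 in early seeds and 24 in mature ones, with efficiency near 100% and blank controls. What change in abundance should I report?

It helps to follow your transcript from the seed to the well. In an early seed it sits in actively growing tissue, whereas in a mature seed it sits in cells that are packed with reserves and slowing down. Its share of the RNA can really change, even if it is a housekeeping transcript. Once frozen or lysed, the cells cannot respond further, so with ordinary prompt handling you capture that developmental state.

During extraction, the mature seed's transcript travels with more oil and storage material, and carryover could hinder reverse transcription. To explain two cycles, however, about three quarters of the amplifiable template would have to be lost specifically in mature samples. That is unlikely with clean, intact RNA. Your efficiency argues against substantial PCR inhibition, although it does not test reverse transcription. Your other ten candidates provide a useful check, since a general problem should delay them all.

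In the well, the cDNA meets a dye that also reports primer dimers and off-target products. To create a fourfold difference, these would have to supply most of the early-seed signal at threshold. Blank no-template controls make dimers very unlikely to matter at Cq 22 to 24, and blank no-RT controls argue against genomic DNA. An off-target cDNA would escape those controls, but nothing suggests a dominant one, and a routine melt curve and product-size check would cover it. Your short products also suit the fast cycling.

Report that the transcript is about fourfold less abundant in mature seeds than in early seeds per equal input of total RNA. The ratio is 2^−(24−22) = 0.25, a decrease of about 75%. State that basis, since it is not a per-cell or per-seed measurement. A shift this large makes the candidate a poor reference for comparing these two stages.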